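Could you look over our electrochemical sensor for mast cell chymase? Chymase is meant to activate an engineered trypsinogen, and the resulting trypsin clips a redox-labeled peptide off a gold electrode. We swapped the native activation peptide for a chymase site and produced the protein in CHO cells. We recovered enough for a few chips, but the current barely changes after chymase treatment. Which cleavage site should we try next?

Put trypsinogen's entire acidic propeptide back, directly upstream of your current site, so that chymase's cut still exposes the exact mature N-terminus. Removing that segment can lower expression and cut activity after activation severalfold, so a good site looks poor on any readout. Another site would inherit the same handicap. Make both versions side by side, and record yield and activated activity per milligram separately. The evidence comes from few constructs, so let that comparison decide. Keep enterokinase out of your samples, because it can activate the restored version.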